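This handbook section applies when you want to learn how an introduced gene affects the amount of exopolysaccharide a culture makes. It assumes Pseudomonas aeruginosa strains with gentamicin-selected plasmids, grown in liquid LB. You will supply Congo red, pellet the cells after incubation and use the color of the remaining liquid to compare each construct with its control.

Supernatant absorbance cannot separate bound dye from precipitated dye, and gentamicin precipitates Congo red in LB. This rule draws on bench practice rather than controlled trials.

1. Maintain strains with gentamicin, so that they enter the assay carrying their plasmids.
2. Set aside plain and selective agar for endpoint counts, because unselected cells can lose plasmids.
3. Grow assay cultures without gentamicin, so that the drug cannot drive dye into the pellet.
4. Omit it from every control too, since these anchor the calculation, and score dye loss against gentamicin-free, uninoculated dye medium.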